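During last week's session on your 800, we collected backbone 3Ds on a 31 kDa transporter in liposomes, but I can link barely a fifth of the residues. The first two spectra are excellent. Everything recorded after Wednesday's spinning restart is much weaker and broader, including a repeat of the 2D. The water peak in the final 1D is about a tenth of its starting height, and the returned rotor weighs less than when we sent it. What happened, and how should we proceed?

The sample almost certainly dehydrated, most likely because a cap or seal loosened around Wednesday's restart. Losing both mass and water signal points to a leak, and dry liposomes give broad lines and poor transfers. Overheating during the restart may have added damage, but tuning, shimming or magic angle errors would not explain the weight. Your poor linking probably follows from the degraded spectra, so more analysis of those is unlikely to help.

Please keep the rotor cold and don't spin it again yet. Inspect the caps and sleeve under magnification, and compare the lost mass with the water you expected in the pellet. Residue outside, or a loss greater than that amount, suggests protein and lipid escaped too. We should check our spinning and temperature logs and inspect the probe.

Rehydration is worth one attempt. Add back roughly the lost mass as water, since the buffer salts stayed behind, using the original H2O/D2O ratio. Let it equilibrate overnight at 4 °C, fit new caps and seals, and weigh it before and after a test spin of a few hours. Then repeat the 2D with the original settings. If positions, linewidths and intensity all return, we can continue. Sharp but weak signals suggest lost material, while persistently broad or shifted peaks mean you need a fresh preparation. I would start one now if protein is available, because transporters do not always survive drying.

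Keep the first two spectra. Provided the recovered or fresh sample matches the original fingerprint, only the later experiments need repeating, at about their original durations. Next time, we should record a water 1D and short 2D between blocks and after every restart, pausing if the water falls by more than about 10 to 20%. Saving each 3D as several short blocks will limit any loss. At 31 kDa, even good 3Ds may leave most links ambiguous because so many shifts coincide. If the sample is deuterated and back-exchanged, budget now for either a 4D CO/CA pair or a 3D nitrogen-linking pair, and test its sensitivity once the fingerprint is restored.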